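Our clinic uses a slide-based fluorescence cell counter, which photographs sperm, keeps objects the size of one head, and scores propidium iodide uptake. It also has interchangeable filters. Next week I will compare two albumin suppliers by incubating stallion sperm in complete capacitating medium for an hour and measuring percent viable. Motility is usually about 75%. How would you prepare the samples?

Your size filter acts like a cytometer gate. Motile sperm cluster in this medium and get rejected, so viability could read 20–30 points low.

First measure total motility. Stain another aliquot with a fixable viability dye suited to your filters, and fix with 2% paraformaldehyde. Then wash and separate the cells using 1% Triton X-100 followed by Accumax. Omit propidium iodide, which would now enter every cell.

This adaptation needs checking on your counter. Viability should be near or above motility, and if it falls well short, examine the images for leftover clusters.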